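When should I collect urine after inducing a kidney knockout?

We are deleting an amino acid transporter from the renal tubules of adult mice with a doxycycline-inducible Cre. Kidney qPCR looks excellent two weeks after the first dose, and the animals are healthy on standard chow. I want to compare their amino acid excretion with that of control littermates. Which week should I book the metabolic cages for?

Best answer: Tubular cells are long-lived, so a stable transporter can outlast its mRNA by weeks. At two weeks, cortex may retain most of the protein, making the defect look small.

Give both genotypes doxycycline on days 0–10 and 28–30, and collect on days 35–36. Start isocaloric 18% and 40% casein groups by day 28, because spare capacity can conceal a leak on ordinary food. Immunoblot cortical membranes separately from medulla, aiming for about 90% protein loss. This timing rests on one transporter, so check yours in pilot mice.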